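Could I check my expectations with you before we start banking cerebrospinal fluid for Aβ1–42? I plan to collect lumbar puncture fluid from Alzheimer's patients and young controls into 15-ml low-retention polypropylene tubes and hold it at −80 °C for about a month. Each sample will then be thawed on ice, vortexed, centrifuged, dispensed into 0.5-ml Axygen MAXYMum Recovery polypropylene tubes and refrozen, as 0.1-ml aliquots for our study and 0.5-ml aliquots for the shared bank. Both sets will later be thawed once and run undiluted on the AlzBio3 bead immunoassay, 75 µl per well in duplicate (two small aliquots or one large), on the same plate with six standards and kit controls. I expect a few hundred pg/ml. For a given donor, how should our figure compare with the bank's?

Let's follow one donor's fluid. Both sets share the collection tube, first thaw and assay plate, so those effects largely cancel. What differs is how much plastic each microlitre meets.

We have a sticky peptide at under a nanogram per millilitre, with little other protein to block the walls. Can we rely on the low-retention surface? It helps liquid drain cleanly, but that doesn't guarantee low peptide binding.

Now we sketch the tubes. At rest, 0.1 ml touches roughly one and a half to two times as much wall per volume as 0.5 ml. If mixing wets the whole tube, that approaches fivefold. At 300 pg/ml, our aliquot holds just 30 pg, so losing 6 pg costs 20%, whereas the same loss costs the bank 4%. Pooling two small aliquots recovers nothing, and the standards and kit controls won't reveal the loss.

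So we should expect our figure to be lower than the bank's, perhaps by 10–30% as a rough estimate, which could make borderline donors look amyloid-positive. Let's use 0.5-ml aliquots for both. If we need small ones, we should first compare both volumes from split samples, with and without 0.05% Tween-20 added before aliquoting, and revalidate cutoffs if we adopt it.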